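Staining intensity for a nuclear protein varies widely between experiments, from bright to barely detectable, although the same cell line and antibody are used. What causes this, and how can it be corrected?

The likeliest cause is inconsistent fixation and permeabilization, since overfixation masks nuclear epitopes and weak permeabilization keeps antibodies out. Use fresh 4% formaldehyde for a timed 10 minutes at room temperature, then 0.3% Triton X-100 for 10 minutes, and never let the cells dry.

Next comes real biological variation, as many nuclear proteins change with confluence, cell cycle and stress. Seed the same number of cells, use a narrow passage range, and fix at a set time after feeding.

Antibody deterioration is more likely if the signal has declined steadily or changed with a new lot, so use fresh aliquots of one lot at a fixed dilution, overnight at 4 °C. Keep illumination and exposure identical too, and compare images without autoscaling.

To separate these, fix sister coverslips for 10, 20 and 30 minutes and stain them together with old and fresh antibody. If all look alike, compare sparse and dense cultures by staining and western blot. A change in both points to biology. If fixation proves touchy, try methanol for 10 minutes at minus 20 °C.

Keep a batch of coverslips fixed together in PBS with azide at 4 °C, and include one in each run over the next few weeks. If that reference dims too, suspect the staining or imaging.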